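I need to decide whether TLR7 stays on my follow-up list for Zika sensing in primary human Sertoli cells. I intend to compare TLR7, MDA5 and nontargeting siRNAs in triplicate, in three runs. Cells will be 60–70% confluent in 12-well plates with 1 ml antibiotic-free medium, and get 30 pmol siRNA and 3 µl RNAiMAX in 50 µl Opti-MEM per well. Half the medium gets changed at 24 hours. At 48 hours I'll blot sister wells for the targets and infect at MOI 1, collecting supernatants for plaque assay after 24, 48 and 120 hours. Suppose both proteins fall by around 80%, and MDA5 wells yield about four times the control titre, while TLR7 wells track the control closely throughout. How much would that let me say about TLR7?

A flat TLR7 result is informative only if the cultures could have revealed a loss of antiviral sensing, so the first concern is transfection damage. Primary cells can be sensitive, and cell loss changes virus yield. However, roughly 30 nM siRNA with 3 µl RNAiMAX is an ordinary dose, and the nontargeting wells receive the same treatment. To conceal a real effect, TLR7-specific cell loss would have to cancel the increased yield almost exactly at all three times. That is unlikely, and the fourfold rise with MDA5 shows that transfected cultures can still produce more virus when a sensor is removed.

A second concern is that lipid-delivered siRNA can itself stimulate RNA sensors and induce interferon. If this dominated the antiviral state, it could obscure virus sensing. The MDA5 response again argues that the assay retains useful range.

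The more substantial limit is incomplete depletion. The remaining 20% of TLR7 could support signalling, and MDA5's sensitivity to a similar reduction does not guarantee the same for another receptor. Knockdown may also fade by the final harvest, seven days after transfection, so the 24 and 48 hour samples deserve most weight. Even so, a strongly limiting sensor would usually produce some shift after a fivefold reduction.

The result would support saying that TLR7, unlike MDA5, makes no detectable contribution to restricting Zika yield at this depth of knockdown in these cells. That is reasonable grounds for moving it down or off a list aimed at control of replication. It would not show that TLR7 never senses the virus, since titres can miss redundant sensing or a mainly inflammatory response. If those matter to the project, the useful final check is whether the cells respond to a TLR7 agonist such as imiquimod and whether the knockdown abolishes that response.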